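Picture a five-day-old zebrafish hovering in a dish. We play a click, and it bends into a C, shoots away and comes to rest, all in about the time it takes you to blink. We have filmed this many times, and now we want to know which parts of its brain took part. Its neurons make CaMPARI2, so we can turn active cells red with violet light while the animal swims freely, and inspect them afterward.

The best moment for labeling comes well after the movement has ended. Calcium builds, and the protein probably needs further time to become convertible. So if you hurry and illuminate at 250 milliseconds, you get a dimmer map that varies more from fish to fish. Wait until 500 to 750 milliseconds after the click, give a quarter-second pulse, and repeat for about a hundred clicks. Labs don't all agree on this window, so try onsets from 250 to 1,000 milliseconds yourselves, and see which brings out known auditory regions most dependably.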